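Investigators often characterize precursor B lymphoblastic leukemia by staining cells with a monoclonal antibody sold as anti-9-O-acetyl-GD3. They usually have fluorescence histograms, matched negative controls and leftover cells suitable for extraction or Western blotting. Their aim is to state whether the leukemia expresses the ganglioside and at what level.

**1. What would the same antibody show on a Western blot?**

Although a lipid antigen suggests an empty lane, clones such as D1.1 reveal many proteins. Bands include one near 75 kDa and another near 100 kDa ascribed to sialylated nucleolin. Similar terminal sugars are a plausible but unproven explanation, and 9-O-acetyl sialic acid on proteins can outlast both gel and transfer. Other lines and clones need their own checks.

**2. How are the bands investigated?**

Make a 1% Triton X-100 lysate at pH 7.4, immunoprecipitate the candidate and blot it with the glycan antibody. To assess O-acetylation, pretreat strips with active 9-O-acetylesterase, inactive enzyme or buffer, then apply an esterase-inactive hemagglutinin-esterase Fc probe. An O-acetylated band loses probe binding only after active enzyme. The antibody's dependence on the modification requires a separate test.

**3. What supports a statement about ganglioside level?**

Use thin-layer immuno-overlay or mass spectrometry on a lipid extract never exposed to alkali. Histograms alone are insufficient because they may combine lipid and protein binding in unknown proportions.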